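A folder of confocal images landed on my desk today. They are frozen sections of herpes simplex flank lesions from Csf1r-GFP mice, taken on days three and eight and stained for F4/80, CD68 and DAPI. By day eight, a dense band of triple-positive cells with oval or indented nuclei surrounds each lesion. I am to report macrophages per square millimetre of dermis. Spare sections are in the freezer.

Counting triple-positive cells would be easy, but would I be counting macrophages? Virus-infected skin can contain Ly6G+ cells that carry all three labels and look mononuclear, yet are unlikely to descend from monocytes. Seeing the nucleus under a microscope does not get me around that. Neither does the late harvest, since these cells can build up after the monocytes arrive.

I will stain spare sections from both days for Ly6G, Ly6C and F4/80, keeping GFP and DAPI. I need clone 1A8, because Gr-1 binds both Ly6 antigens. After setting thresholds on control sections, I will score individual cells through z-stacks so that touching neighbours do not merge. Then I will divide the Ly6G+ and Ly6G− counts separately by dermal area. Only the Ly6G− marker-positive cells go into the monocyte/macrophage density, and I will name the others by phenotype. Sections from separate CX3CR1-GFP mice would help, since a lack of signal would argue against monocyte origin.

The complete phenotype is known from just one viral model. If Ly6G is rare in our band, the original count will do.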